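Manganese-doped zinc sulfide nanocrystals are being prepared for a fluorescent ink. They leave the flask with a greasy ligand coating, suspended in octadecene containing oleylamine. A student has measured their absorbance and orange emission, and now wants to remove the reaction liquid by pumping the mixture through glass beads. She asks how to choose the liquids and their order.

Work backward from retention. To survive washing, particles must reside in something that stays on the beads. Clumps thrown down by ethanol cannot be counted on, since precipitation alone does not make dots adhere. Their original oil can stay, given a hydrophobic surface and a surrounding liquid that does not dissolve it. These two requirements lead to octadecyl-silanized nonporous beads and methanol.

Next, impurities must leave the oil film. Ethanol draws them out more efficiently than methanol, but the same affinity for oil undermines capture. Its turn must therefore be late and short.

The student should measure the volume that clears 99.5% of a dye pulse, condition the bed with methanol, and pump in crude with methanol, filling at most three quarters of the bed with fluorescence. She should rinse with twice the measured volume of methanol, then half that measured volume of ethanol, and elute with hexane.

Extending this from CdSe/ZnS is plausible but unverified. A preliminary shake of crude, methanol and beads should leave the orange glow on the beads.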